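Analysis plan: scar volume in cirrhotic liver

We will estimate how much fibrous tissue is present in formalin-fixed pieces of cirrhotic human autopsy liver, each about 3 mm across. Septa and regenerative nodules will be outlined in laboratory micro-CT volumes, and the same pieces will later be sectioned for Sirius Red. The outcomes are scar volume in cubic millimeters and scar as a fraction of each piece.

Both outcomes require visible septal borders, which a routine paraffin scan may not provide. Because results differ between labs, we will first scan a narrow paraffin core for hours to days, with drift correction and phase retrieval, and check its borders against Sirius Red.

The fallback is freeze-drying, which by visual assessment reveals more than unoptimized paraffin and preserves Sirius Red staining. Fixed pieces will spend 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid. After washing, they will pass through 50, 60, 70, 80, 90, 96 and 100% ethanol, for 30 minutes each. We will snap-freeze them in liquid nitrogen, lyophilize for 24 hours, scan dry with 3.3 µm pixels, rehydrate and embed.

Drying leaves roughly 30% of the starting volume. That estimate rests on too few pieces to serve as a correction factor, so each piece will be measured before and after. We will not assume that scar and nodules shrink equally.

If paraffin resolves the borders, we will keep it. Otherwise, we will adopt drying if an adjacent piece shows clearer borders, reporting both outcomes as dried-tissue values.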